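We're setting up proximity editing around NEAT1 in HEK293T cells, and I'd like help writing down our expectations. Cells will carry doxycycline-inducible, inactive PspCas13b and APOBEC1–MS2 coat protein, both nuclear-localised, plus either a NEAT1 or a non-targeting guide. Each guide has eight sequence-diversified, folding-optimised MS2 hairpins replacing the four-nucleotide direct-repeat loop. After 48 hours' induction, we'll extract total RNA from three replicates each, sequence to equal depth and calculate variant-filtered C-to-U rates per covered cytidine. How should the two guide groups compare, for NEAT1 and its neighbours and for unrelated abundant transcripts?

Placing MS2 hairpins inside a guide loop is a strategy developed with Cas9, whose guide has loops that project out of the protein. Cas13b grips its direct repeat closely, so a large insertion could impair loading and make both guides effectively non-targeting. However, recognition depends largely on the repeat's stem and nearby features, which this design retains, and some Cas13b systems naturally use repeats extended at the loop end. Diversified, folding-optimised hairpins also reduce mispairing. Some loss of efficiency is plausible, but complete failure is less likely. NEAT1 enrichment in a Cas13b pull-down would confirm targeting.

The other concern is that APOBEC1 edits accessible RNA without being recruited. Over 48 hours, free enzyme will produce appreciable background, especially at cytidines in AU-rich contexts. Both groups contain the same editor and scaffold, so this should be similar at comparable expression. It would hide targeting only if it approached the rate produced by concentrating several editors on NEAT1, which is unlikely near an accessible guide site but possible for weakly associated neighbours.

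The NEAT1 guide should therefore give higher C-to-U rates on NEAT1, particularly near the binding site, with smaller and patchier increases on RNAs that dwell nearby. Unrelated abundant transcripts should show similar, nonzero rates in both groups. Their deep coverage may yield many called sites, but little difference per covered cytidine. Proximity should be inferred from the excess over the non-targeting guide at matched sites.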